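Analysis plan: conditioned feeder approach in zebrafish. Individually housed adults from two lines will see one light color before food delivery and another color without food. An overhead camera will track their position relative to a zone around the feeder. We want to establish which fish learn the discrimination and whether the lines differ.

Time in the zone is the customary score, but it could overlook fish that approach sooner or more often. Rats learning food cues differ in which magazine measure reveals their discrimination, which gives us reason to check in zebrafish.

For every fish, we will calculate rewarded-minus-unrewarded differences in zone entries, percent time and latency before food arrives. A per-fish first principal component of the standardized trial scores will be exploratory. Attributing a line difference to learning or to response style will require a separate learning assay. We will report the three measures side by side.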